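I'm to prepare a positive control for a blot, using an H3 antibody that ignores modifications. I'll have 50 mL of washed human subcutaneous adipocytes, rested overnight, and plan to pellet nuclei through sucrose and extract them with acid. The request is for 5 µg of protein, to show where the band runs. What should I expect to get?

Marks could change during handling, but this antibody won't care.

More relevant is that I'm enriching before extracting, and whatever an enrichment leaves behind is gone for good. With adipocytes, for unknown reasons, going through nuclei can leave only a third to a half of the protein obtained by homogenizing whole cells in 0.33 M sulfuric acid and removing the oil afterwards. With a scarce sample, that would decide my method.

For the loss to hurt, though, I'd have to run short or be comparing yields. Direct extraction gives roughly 80–140 µg per 10 mL, so 50 mL should hold at least 400 µg. A third of that is about 130 µg, over twenty times the request, and H3 runs in the same place however much I lose.

I expect ample protein and a clear band. I'll isolate nuclei as usual.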